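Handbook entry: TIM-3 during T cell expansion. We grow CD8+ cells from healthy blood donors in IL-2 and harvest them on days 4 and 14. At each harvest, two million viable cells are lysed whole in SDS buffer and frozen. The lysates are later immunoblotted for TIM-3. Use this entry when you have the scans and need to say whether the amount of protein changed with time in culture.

1. Check what was sampled. Staining intact cells can reverse the apparent trend, because late effectors may keep much of their TIM-3 inside. These whole-cell lysates include that pool, so the usual densitometry is appropriate.
2. Quantify unsaturated bands and subtract local background, since saturation hides differences.
3. Check a total-protein stain, because uneven loading or transfer can mimic a change.
4. Divide day 14 by day 4 within each donor, since baselines vary between people. Report this as the change in total TIM-3. No additional staining is needed.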